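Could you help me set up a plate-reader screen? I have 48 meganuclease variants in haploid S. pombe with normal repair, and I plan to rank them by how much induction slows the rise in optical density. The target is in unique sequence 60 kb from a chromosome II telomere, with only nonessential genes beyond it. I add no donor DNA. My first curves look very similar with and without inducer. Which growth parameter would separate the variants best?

Move the target to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. No curve parameter can reliably report cuts that barely affect growth. At a dispensable end, degradation can travel roughly 20 kb inward to a repeat, which recombines to gain a new end. Cells lose the target and keep dividing with little checkpoint delay.

Few loci have been examined, so pilot both positions with active and inactive enzyme. During the first hours, run quantitative PCR across the target, normalized to an uncut locus. Efficient cutting with normal growth disqualifies a position.

Once internal cutting proves lethal, compare induced with uninduced growth for each variant, normalized to a no-site strain. Confirm the leaders by the same ratio in colony-forming units, where lower means more active. Weaken induction if many wells stop growing.

If you cannot move the target, score loss of a distal marker above uninduced background, without selecting for it during induction. Confirm loss by PCR and validate against direct cutting.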